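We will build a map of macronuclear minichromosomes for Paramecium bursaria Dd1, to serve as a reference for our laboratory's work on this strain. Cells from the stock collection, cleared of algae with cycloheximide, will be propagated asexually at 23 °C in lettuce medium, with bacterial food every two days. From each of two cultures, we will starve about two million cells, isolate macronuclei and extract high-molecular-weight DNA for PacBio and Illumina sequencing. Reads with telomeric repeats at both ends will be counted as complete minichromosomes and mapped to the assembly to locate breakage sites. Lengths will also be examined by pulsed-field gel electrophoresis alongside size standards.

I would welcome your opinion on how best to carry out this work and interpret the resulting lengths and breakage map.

I first wonder about clonal age, since old P. tetraurelia lines accumulate fragmented macronuclear DNA. Both cultures come from one stock, so their agreement would not cancel an age effect. However, P. bursaria clones can grow for years, and I would not assume that the other species' rapid senescence applies. Damage would also have to acquire telomeres at recurring positions to create convincing breakage sites. That seems unlikely to dominate in a vigorous culture, and the maintained stock is what this reference should describe anyway.

I then ask what differs between reads and gel. A molecule counts as complete only if it survives extraction and is sequenced end to end, which favours short ones, while size selection can remove the shortest. The gel weights molecules by mass, so a 30 kb molecule gives three times the signal of a 10 kb one. These effects will not cancel. They can shift the apparent distribution noticeably, but they do not move telomere junctions.

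I would go ahead, recording the stock's history and division rate and preparing libraries without shearing or stringent size selection. I would run both extracted DNA and cells lysed in plugs against standards reaching down to a few kilobases, then compare these with mass-weighted read lengths. I would call sites from clustered telomere junctions found in both cultures, including reads with one telomeric end and Illumina support. I would interpret overlapping minichromosomes as real alternative processing in your Dd1 stock, treating their read frequencies as approximate abundances.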